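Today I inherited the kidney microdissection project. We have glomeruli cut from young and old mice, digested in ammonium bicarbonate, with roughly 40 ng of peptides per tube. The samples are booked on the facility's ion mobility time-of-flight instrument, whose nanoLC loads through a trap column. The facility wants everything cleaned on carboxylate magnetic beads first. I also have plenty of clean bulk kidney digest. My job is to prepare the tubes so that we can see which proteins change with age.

At 40 ng, peptides lost to surfaces will matter whichever analyser follows the trap. I need a carrier present before the beads go in, and mixed-length polyethylene glycol (PEG) can more than repay the clean-up losses. SDS is risky because its tolerable level drops with input. Although 5% clears at 250 ng, 1% can cost about three quarters of identifications at 10 ng.

I will dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% total. Each 14.25 µL digest gets 0.75 µL, making 0.1%, followed by 6 µL of washed beads (50 µg/µL) and 399 µL acetonitrile. After mixing, five minutes of binding and two on the magnet, I will discard the liquid, wash twice with 500 µL acetonitrile and elute twice with 54 µL of 2% acetonitrile. Then I will spin out residual beads, concentrate and acidify, including 0.001% PEG 20,000 in the vial.

The evidence is limited to plant material, so I will first compare 0, 0.01 and 0.1% against unprocessed bulk digest in triplicate.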